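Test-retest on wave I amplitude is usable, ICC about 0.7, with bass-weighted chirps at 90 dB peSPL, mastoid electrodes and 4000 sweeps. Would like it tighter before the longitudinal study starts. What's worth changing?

I'd change the stimulus first, then the electrode. Wave I comes mainly from the cochlear base, so a bass-weighted chirp puts much of its energy where it contributes little. At your level it can also shrink the basal response, probably because the early low frequencies excite the base out of step with its own high frequencies. More bass worsens this, and retuning the chirp's delays is unlikely to help. If you stay at 90, switch to a spectrally flat chirp, which should give a somewhat larger wave I than either your current chirp or a click of equal energy. The size of the gain is uncertain, so pilot all three. If you can go louder, also try a 100 microsecond click at 100 to 110 dB peSPL, within your comfort and exposure limits.

Next, replace the mastoid with a gold foil ear canal electrode. It usually enlarges wave I at a small cost to wave V, although the gain in ICC can be modest. A tympanic membrane electrode gives a much larger response, but placement varies between visits, so I'd keep that as the fallback.

Use about 11 stimuli per second, alternating polarity and 100 to 3000 Hz filters. Average to a fixed residual noise, around 20 to 30 nV, with noise-weighted averaging if available. Doubling to 8000 sweeps takes about 12 minutes in total and cuts noise by roughly 30%. Measure from peak to following trough with a fixed rule, blind to visit.

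Your existing data can tell you where the effort will pay. Compare odd and even sweep averages within a session, allowing for the halved sweep count. If they disagree about as much as separate visits do, you need more signal or more averaging. If they agree well, concentrate on insert depth, electrode position and calibration. Either way, do otoscopy and tympanometry at each visit, and ask for 24 to 48 hours without loud noise beforehand.

Before committing, test the old and new protocols in 15 to 20 people a week apart. An ICC of 0.8 to 0.9 is a realistic target, but compare within-subject error too, since ICC also depends on how varied your sample is. Then freeze the protocol and record two baseline visits, as baseline error enters every change score.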